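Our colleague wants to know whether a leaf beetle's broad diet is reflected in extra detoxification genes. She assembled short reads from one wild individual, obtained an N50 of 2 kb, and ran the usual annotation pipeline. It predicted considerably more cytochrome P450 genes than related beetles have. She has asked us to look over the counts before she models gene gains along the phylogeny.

The usual first check is BUSCO duplication, but broken copies escape it. Shattered heterozygous assemblies can gain roughly 50% in redundant fragments while dropping genuine sequence, so these genes may be alleles. She should remap her reads, deduplicate, and measure depth and SNPs per base, overall and at P450 loci, against expectations from the raw k-mer spectrum. Low values with extra length suggest artificial expansion, while high values suggest merged paralogs. Because one small setting can cause shattering, she should try adjacent values and recount in a contiguous assembly meeting those expectations.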